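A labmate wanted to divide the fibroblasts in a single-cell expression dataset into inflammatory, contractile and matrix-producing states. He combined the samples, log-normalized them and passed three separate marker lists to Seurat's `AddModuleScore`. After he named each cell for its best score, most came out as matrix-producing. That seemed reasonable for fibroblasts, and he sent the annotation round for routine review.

These labels should be recomputed before anyone interprets them. Seurat subtracts controls taken from expression bins, and its broad top bin matches abundant transcripts, such as collagens, badly. Every list is shifted by a different amount, so the matrix list could be winning on its shift alone. Keeping the lists separate offers no protection.

For related states, his default should be Adjusted Neighborhood Scoring. Keeping the fibroblasts pooled, he should rank genes by mean log-normalized expression and discard markers in the top 50, adding others if a list gets too short. For each list, he removes its genes from the ranking and slides a 100-gene window along the remainder. Each marker's controls are the window whose average lies closest to that marker's mean. A cell's score is marker expression minus mean control expression, averaged over the list, and the highest score sets the label.

He should then confirm that each score averages near zero and see whether different lists lead in independently identified clusters. Keeping the continuous scores will preserve transitions that the labels hide.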